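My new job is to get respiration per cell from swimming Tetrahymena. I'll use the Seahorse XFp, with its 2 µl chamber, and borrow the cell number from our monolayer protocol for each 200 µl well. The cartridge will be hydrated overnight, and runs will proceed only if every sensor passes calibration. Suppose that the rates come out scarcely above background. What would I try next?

Anyone would first blame the sensors, but a failed cartridge won't get past calibration.

What I'm really changing from the old protocol is that the cells no longer stay where the measurement happens. Trapping a little liquid from a large suspension catches only a proportional handful of its occupants. If my ciliates spread evenly, the probe will trap one in every hundred. I could end up calling them metabolically quiet, or abandoning the instrument, when I had simply put too few under it.

So I'd concentrate them before trying any adhesive. Mouse sperm can be run loose at about eight million per well, and their rates hold steady because each mixing period brings oxygen back. I can't copy that number for a cell so much larger, but I can run a rising series of densities. I'll look for a clear signal that scales with density and doesn't drift, with raw oxygen recovering every cycle. I'll also check that the cells stay dispersed, since gathering at the bottom would exaggerate my result. After the run I'll mix, count, and divide each rate by the number of cells in 2 µl.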